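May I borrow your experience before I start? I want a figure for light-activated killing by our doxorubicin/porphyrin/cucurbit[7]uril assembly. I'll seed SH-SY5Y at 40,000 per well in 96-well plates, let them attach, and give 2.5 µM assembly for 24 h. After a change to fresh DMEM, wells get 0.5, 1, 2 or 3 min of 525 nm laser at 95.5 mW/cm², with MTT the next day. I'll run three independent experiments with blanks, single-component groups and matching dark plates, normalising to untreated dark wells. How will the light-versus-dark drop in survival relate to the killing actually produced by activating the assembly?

Your dark plates account for what doxorubicin and the rest of the assembly do without activation, so what remains is whatever the light adds. Could the laser itself kill enough cells to inflate that?

Your exposures deliver about 3, 6, 11 and 17 J/cm². Those are modest doses of green light, which cells without a photosensitiser absorb weakly. As for heat, a 0.32 cm² well receives about 30 mW, or 5.5 J over three minutes. Water absorbs almost none of it. If phenol red takes up roughly a quarter, 100 µL would warm by about 3 °C even with no heat loss, and that is briefly, in a plate already cooling outside the incubator. I wouldn't expect measurable killing from either route. Your illuminated cucurbit[7]uril-only wells will show this anyway, since that component doesn't absorb at 525 nm.

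The medium change also removes free assembly, so the light acts on material the cells have retained. With everything normalised to untreated dark wells, dark minus light survival gives the extra loss in percentage points, and 1 − light/dark gives the fraction lost among cells that would otherwise have survived. Plot that against exposure, with the spread across your three experiments.

The light-versus-dark drop should be a fair measure of the killing produced by activating the assembly, as read by MTT, so go ahead as planned.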